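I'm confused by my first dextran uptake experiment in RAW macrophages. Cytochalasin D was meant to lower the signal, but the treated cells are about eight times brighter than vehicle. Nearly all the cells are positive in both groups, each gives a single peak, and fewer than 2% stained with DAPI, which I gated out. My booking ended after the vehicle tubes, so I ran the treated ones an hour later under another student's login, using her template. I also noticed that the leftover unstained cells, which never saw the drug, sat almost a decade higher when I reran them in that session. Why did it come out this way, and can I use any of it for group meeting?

Your treated tubes were almost certainly run at a higher detector voltage or gain, loaded with the other template. The unstained cells never saw drug or dextran, yet shifted about as much as the treated ones. To confirm, compare the dextran channel settings and compensation in the two sets of FCS files.

For group meeting, you can show that viability was good and that vehicle cells were dextran positive against their own unstained control. Include the two unstained histograms to explain why the drug comparison needs repeating. Dividing each median by its session's unstained median would suggest little drug effect, but autofluorescence is too rough a standard to rely on.

For the repeat:

- Run everything in one session with one template, alternating vehicle and treated tubes kept cold and dark.
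- Pretreat with 2 to 10 µM cytochalasin D for 30 minutes, and keep it present during uptake because it is reversible.
- Try 70 kDa dextran at 0.5 mg/mL for 30 minutes, since smaller dextrans also enter by routes less dependent on actin.
- Include dextran on ice to measure surface binding, plus drug without dextran.
- Compare median fluorescence, because inhibited cells can still all be positive.

If a booking runs out again, rerun the vehicle tubes alongside the treated ones.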